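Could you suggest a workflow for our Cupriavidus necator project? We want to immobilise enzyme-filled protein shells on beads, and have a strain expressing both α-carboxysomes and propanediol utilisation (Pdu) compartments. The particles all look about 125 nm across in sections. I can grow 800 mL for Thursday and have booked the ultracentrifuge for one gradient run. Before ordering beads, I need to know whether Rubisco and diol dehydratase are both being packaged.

Separate Thursday's culture into two 400 mL lots before lysis, and give each a different compartment's purification, unaltered. Either procedure may return its own enzyme with no trace of the other, even from equally sized particles. Your single gradient could thus make successful Pdu packaging look like failure. Nobody knows what drives this selection, so avoid merging the recipes.

Take the first lot through the carboxysome route.

1. Wash in TEMB, which is 10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂ and 20 mM NaHCO₃.
2. Suspend in TEMB containing 10% CelLytic B and protease inhibitors. Sonicate twelve times, 30 seconds on and 30 off.
3. Remove debris (12,000 × g, 10 minutes), then sediment particles at 47,000 × g, trying 30 minutes.
4. Resuspend in TEMB and run on 10–50% sucrose (105,000 × g, 30 minutes). Immunoblot the fractions, looking near 40%.

Take the second through the Pdu route.

1. Wash twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
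2. Add 25 mL of that buffer mixed 2:3 with B-PER II, containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Rock for 50 minutes at room temperature.
3. Remove debris as above, then sediment at 20,000 × g for 20 minutes.
4. Rinse with buffer-detergent mixture. Take up in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear three times (12,000 × g, one minute).

Test each product for both activities and both shell families, and confirm intact particles by electron microscopy. Save lysates and discards to track missing enzyme. Image both cargoes in cells in two colours, since purification could overlook doubly loaded particles.

This behaviour is established only in Salmonella, so send single-operon Cupriavidus strains down both routes to measure selectivity and carry-over.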